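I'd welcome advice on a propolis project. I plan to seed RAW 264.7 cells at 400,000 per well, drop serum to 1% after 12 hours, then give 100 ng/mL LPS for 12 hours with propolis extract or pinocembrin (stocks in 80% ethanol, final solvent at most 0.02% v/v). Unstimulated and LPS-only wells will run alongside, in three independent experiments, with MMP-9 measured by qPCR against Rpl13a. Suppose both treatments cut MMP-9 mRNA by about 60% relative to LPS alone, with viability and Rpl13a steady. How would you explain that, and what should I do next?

Ethanol deserves a look because it can dampen macrophage responses to LPS. However, 0.02% is only about 3 mM, whereas substantial suppression generally requires tens of millimolar or more. It is very unlikely to explain a 60% fall.

Low serum stresses cells and reduces the LPS-binding protein available, but the LPS-only wells share those conditions. It also leaves more flavonoid unbound, which, along with adsorption to plastic, affects apparent potency without creating false inhibition. Steady viability and Rpl13a argue against toxicity or a normalisation artefact, and Trizol or column extraction should remove most interfering polyphenols before qPCR.

The likeliest explanation is that both treatments genuinely reduce LPS-induced MMP-9 expression, plausibly by dampening NF-κB or MAPK/AP-1 signalling. Pinocembrin may contribute to the extract's activity, although equal inhibition does not show that it accounts for it. The next step is to measure pinocembrin in the extract and run dose responses at matched concentrations, with ethanol equalised across wells as routine. Gelatin zymography or ELISA can then confirm reduced MMP-9 secretion, while early measurements of p65 translocation and MAPK phosphorylation can test the mechanism.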